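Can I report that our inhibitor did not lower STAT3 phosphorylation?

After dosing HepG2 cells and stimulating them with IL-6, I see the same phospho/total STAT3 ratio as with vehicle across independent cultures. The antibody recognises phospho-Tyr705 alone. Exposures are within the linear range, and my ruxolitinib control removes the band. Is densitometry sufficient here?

Yes, it is. An unchanged band can hide a response when an antibody accepts either or both of two neighbouring phosphates, because a protein can lose one and still be detected. Yours reads only Tyr705, so losing that phosphate means losing the signal, and separating forms by mass is unnecessary. Divide phospho-STAT3 by total STAT3 in each lane, normalise to the matched vehicle, and show the replicates with their uncertainty alongside the ruxolitinib control. Report no detectable reduction in Tyr705 phosphorylation at this dose and time.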